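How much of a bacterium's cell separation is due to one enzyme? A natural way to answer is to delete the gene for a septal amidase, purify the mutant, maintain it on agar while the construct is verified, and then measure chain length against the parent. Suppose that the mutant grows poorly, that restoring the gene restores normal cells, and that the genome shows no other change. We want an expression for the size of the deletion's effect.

Several rounds of growth lie between making this mutant and measuring it, so the expression needs a term for them. Let W be the parent's chain length and M(p) the mutant's after p passages, at a fixed plate age. If e is the earliest passage available, then

M(p) − W = [M(e) − W] + [M(p) − M(e)].

The usual measurement equals the early defect only when the last bracket is zero. For the longest chains of plate-grown Campylobacter jejuni lacking AmiA, that bracket is negative within five passages. Its sign rests on inspection of micrographs, which supplies no counted magnitude. For other mutants, assume neither a zero nor a negative value.

The controls cannot remove the term. Complementation shows that the gene causes the defect without fixing its original size, and the Campylobacter shift occurs with no suppressor found by sequencing.

Both brackets must therefore be measured. Record e, image that isolate with parent and complemented strains, including clumps, and repeat five passages later. Report M(e) − W as the earliest observable severity, and place M(e + 5) − W next to it.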